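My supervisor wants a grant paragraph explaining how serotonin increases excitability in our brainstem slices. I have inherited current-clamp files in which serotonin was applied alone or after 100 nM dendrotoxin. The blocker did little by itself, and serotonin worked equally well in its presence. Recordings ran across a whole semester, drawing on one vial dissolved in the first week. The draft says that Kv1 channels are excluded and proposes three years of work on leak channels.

Excluding Kv1 assumes that Kv1 was blocked. Spent toxin would also do nothing alone and leave serotonin's action intact, and dissolved dendrotoxin may deteriorate in the freezer well within a semester.

I will work out the stock's age for each file and plot the toxin's own effect against it. A downward trend would suggest decay, though a flat line would not prove activity. Anything past roughly four weeks needs verification. The evidence for that figure is slim, so I will test what remains on large deep cerebellar nuclear neurons using our usual perfusion lines.

That test needs care, because I am looking for a threshold decrease of merely 1.5 to 4 mV. I will silence fast transmission, hold the voltage between spikes at its predrug level, and compare at least 50 peak-aligned spikes per condition at 10 V/s. Uncorrected depolarization would inactivate sodium channels and could make good toxin look dead.

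If the batch fails, the serotonin experiment must be redone with new toxin of proven activity. For now, my paragraph will describe Kv1 involvement as unresolved.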